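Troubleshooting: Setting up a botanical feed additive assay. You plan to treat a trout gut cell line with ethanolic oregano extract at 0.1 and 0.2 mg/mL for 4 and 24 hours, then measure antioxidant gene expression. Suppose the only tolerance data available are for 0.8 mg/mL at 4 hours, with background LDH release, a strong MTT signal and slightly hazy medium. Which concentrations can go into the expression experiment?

LDH release does not always increase with extract concentration. An ethanolic plant extract can appear harmless at a precipitating dose while weaker doses damage membranes, even with a strong early MTT signal. Whether oregano does this in trout cells is unknown, so test both working doses directly.

Make twofold dilutions in the stock solvent to give 0.0125–0.8 mg/mL, adding equal volumes to phenol red-free medium. Expose cells for both 4 and 24 hours, alongside medium-only, vehicle and full-lysis controls. Express release as 100 × (treated − vehicle) / (lysis − vehicle).

To assess the haze, read cell-free mixtures at 370 nm before and after 4 minutes of gentle centrifugation. Percentage loss is 100 × (before − after) / before. Whatever the loss, add every dilution and vehicle to identical lysate aliquots. If extract reduces their LDH signal, score damage by dye exclusion instead.

Work up each curve until release first passes 10%, extending the series downward if it fails immediately. Collect RNA only at tested concentrations beneath that point, and record leakage from the same wells.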